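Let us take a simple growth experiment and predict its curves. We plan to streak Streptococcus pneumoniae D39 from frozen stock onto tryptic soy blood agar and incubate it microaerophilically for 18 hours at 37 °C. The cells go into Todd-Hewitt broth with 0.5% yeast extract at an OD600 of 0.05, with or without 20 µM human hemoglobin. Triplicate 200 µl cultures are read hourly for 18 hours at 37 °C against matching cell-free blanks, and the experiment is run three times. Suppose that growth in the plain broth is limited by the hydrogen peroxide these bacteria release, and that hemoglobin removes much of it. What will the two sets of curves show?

We start with what an OD curve assumes. It works best for bacteria like E. coli, which stay intact after growth stops, in a medium whose colour stays constant. Pneumococcus autolyses in stationary phase, so we should expect a peak followed by a fall. That could erase the difference at 18 hours, but our hourly readings will capture the peaks.

What about colour? Peroxide can oxidise and bleach hemoglobin in the cultures, while the cell-free blanks escape this. At 20 µM and this short path length, we might roughly expect a mismatch of a few hundredths of an OD unit, perhaps 0.1 if the concentration refers to tetramer. Relieving the main limit on growth should give several tenths, so the mismatch could distort the low tail but is unlikely to change the ranking.

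Could blood agar precondition the cells? Both groups share that inoculum, and any carried-over catalase or heme is heavily diluted. It would have to protect the plain cultures for several generations to hide the effect, and we have supposed that peroxide does limit them. It might shift the lag, but peroxide removal in the broth doesn't require such priming.

So we expect both sets to start near 0.05 and rise similarly at first. As peroxide accumulates, the plain cultures will slow and peak lower, while the hemoglobin cultures keep growing to a clearly higher peak, until acid or nutrients limit them. Both will probably then decline through autolysis, so we should compare peak densities and the rising curves.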